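Channel blockers are meant to reveal how much calcium enters a neuron by each route. But blocking N-type channels also quiets their partner potassium channels, broadening the voltage spike and admitting extra calcium elsewhere. The measured change combines both events.

Clot researchers face a similar accounting problem. Their blocker of force-sensitive channels, GsMTx-4, also inhibits a receptor that promotes clotting, which can make force sensing look too important. In both fields, one intervention moves two contributors to one signal.

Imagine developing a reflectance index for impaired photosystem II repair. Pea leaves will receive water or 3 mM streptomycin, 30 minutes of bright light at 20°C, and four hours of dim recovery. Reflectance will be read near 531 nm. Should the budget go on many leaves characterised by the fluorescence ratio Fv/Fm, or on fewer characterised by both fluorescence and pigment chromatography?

The second contributor here is the xanthophyll cycle, whose pigments change reflectance at that wavelength. An apparent repair sensor could really be reporting leftover zeaxanthin, and might then flag any leaf rich in it.

Choose the chromatography. Streptomycin slows zeaxanthin's conversion back to violaxanthin even when Fv/Fm looks like the control's, and the responsible enzyme's nuclear gene is no safeguard. The effect appears indirect and may follow blocked repair. Read reflectance and Fv/Fm, then freeze the same tissue, sampling both groups before exposure, afterwards and during recovery. Test whether the index still distinguishes the groups once their de-epoxidation state is accounted for.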